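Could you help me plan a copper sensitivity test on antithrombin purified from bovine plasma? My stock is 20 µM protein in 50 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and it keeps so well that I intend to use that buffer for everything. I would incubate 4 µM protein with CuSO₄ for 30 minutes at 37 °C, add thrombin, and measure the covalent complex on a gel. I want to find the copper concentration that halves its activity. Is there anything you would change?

The 250 mM ammonium sulfate is what catches my eye. With another serpin, recombinant PAI-1 free of vitronectin, that much salt suppresses copper inactivation at pH 7.4. A midpoint of roughly 150 µM copper in 100 mM salt moves beyond 1 mM, so the protein looks resistant. The cause is unknown. For antithrombin this is a risk rather than an established effect, but a flat curve in your storage buffer would be hard to interpret.

1. Exchange the protein into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. If you dilute instead, count the salt it brings. Your stock makes up a fifth of the reaction and contributes 50 mM, so the other components must supply only another 50 mM.
2. Prepare tubes for zero and 5–1000 µM final CuSO₄, with equal ammonium in all of them. Copper lowers the pH, so readjust with NaOH.
3. Add antithrombin to 4 µM and incubate for exactly 30 minutes at 37 °C. Stagger the starts, because the midpoint depends on timing.
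4. Add equimolar thrombin, allow the same reaction time for every tube, and quantify the complex by densitometry. Check separately that thrombin still works at the copper levels carried over.
5. Subtract background and divide each band by that of the incubated copper-free control. Read the dose at which this ratio is 0.5, without assuming that it will match PAI-1's.
6. Compare 0, 20, 150 and 1000 µM copper at both salt levels, matching pH and protein concentration. If only the low-salt samples respond, your storage buffer masks the effect. If neither responds, look for carried-over chelators such as citrate or EDTA before calling the protein resistant.

Keep the high-salt buffer for copper-free storage. Determine the dose in the low-salt assay buffer, and report it together with that buffer and the incubation time.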